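Dear colleague,

Photolabelling is meant to find where a drug binds, by fixing a light-activated analogue to the protein. A site is customarily believed only if excess drug prevents the labelling. With weak, greasy drugs, real sites can fail that test, possibly because the analogue binds more tightly or both molecules fit.

Electrophysiologists, similarly, recognise a proton current by the voltage at which it reverses direction. In small tumour-derived immune cells, the current is so slight that electrical leak drags this voltage toward zero, and insisting on the textbook value would probably discard many sound recordings. Both tests ask for something that only some true cases possess.

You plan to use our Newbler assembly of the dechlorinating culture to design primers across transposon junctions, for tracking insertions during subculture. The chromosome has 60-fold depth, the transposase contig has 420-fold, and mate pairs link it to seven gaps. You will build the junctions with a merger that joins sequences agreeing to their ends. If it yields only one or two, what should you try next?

Notice that the merger dismisses candidates on one property before you see them. Such filters err repeatedly against the same kind of case, and here terminal agreement stands where drug protection and reversal voltage stood. Your contig pools about seven copies, and its tip can continue into the DNA beside just one. Elsewhere the alignment stops early, so you would lose most of your markers.

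Unlike a rescued binding site, though, a rescued join needs repair. Left whole, it could put your primer on sequence from another locus.

So search the gap-facing 1,000 bases of each flank against all contigs with BLASTN. Accept correctly oriented hits extending into the gap, above 95% identity and below an E-value of 1e-10, judging only the aligned segment. Inspect each leftover tip, since no length limit is established. Cut it away in favour of the unique flank, count the overlap once, and design your primers on that consensus.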